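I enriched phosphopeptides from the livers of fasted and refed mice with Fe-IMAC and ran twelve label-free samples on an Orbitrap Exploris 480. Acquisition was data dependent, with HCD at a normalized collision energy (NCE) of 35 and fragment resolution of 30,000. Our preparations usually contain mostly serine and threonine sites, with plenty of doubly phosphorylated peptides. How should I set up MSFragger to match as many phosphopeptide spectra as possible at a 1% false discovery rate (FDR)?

A quick search with phosphate as a variable modification would understate how many of your spectra are identifiable. It expects fragments to carry phosphate, but at NCE 35 most of that phosphate falls off. Search it only as a labile mass offset, which counts toward the precursor mass without having to remain on the fragments.

Combining variable phosphate with offsets looks safer, but in label-free data like yours, expect offsets alone to give roughly 15% more matches than that hybrid, and about a third more than the conventional search. Intact-phosphate candidates add little evidence. Their many positional forms may also raise the score cutoff, though that explanation is untested.

1. Delete phosphorylation from the variable modifications entirely. Your doubly phosphorylated peptides do not need it, because a summed offset identifies the sequence once the phosphates have left.
2. Turn on labile mode and enter offsets of 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y. These cover up to three phosphates.
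3. Enable delta mass localization and set the fragment remainder to −18.01056, the modification mass minus phosphoric acid.
4. Leave the diagnostic ion and peptide remainder fields empty.
5. Keep neutral loss removal on, since ordinary water loss imitates the remainder.
6. Report mass shifts as variable modifications, run Percolator and filter to 1% FDR.
7. Assign sites with PTMProphet in lability mode, because the search cannot place multiple phosphates. Leave out the phosphoric acid neutral loss there, so that water losses do not mislead it.

Count unique peptides and confidently localized sites as well, since they may grow much less than spectrum matches, and inspect some new matches for convincing backbone and remainder ions. If you later acquire near NCE 25, expect a hybrid to draw roughly level, and compare the options on representative runs.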